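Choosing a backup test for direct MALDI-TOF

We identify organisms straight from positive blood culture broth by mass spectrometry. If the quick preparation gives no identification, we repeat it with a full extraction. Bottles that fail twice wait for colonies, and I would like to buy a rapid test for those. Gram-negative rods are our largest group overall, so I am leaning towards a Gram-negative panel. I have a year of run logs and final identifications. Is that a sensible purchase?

Find out what fails twice before ordering. Enteric rods generally identify well from broth, whereas yeasts and some Gram-positives are harder, and extraction helps groups unequally. Your largest group could be a small part of what remains.

Use the raw run logs, since final reports may overwrite failed attempts, and remove control runs. For each organism group, count successes on the quick preparation (A), successes only after extraction (B), and failures on both (M). Calculate the rescue rate, B/(B+M), and the double-failure rate, M/(A+B+M). An overall identification rate hides exactly the differences you need.

Now divide each group's M by all double failures, and buy the test that covers the largest shares. If your patient mix is changing, multiply the expected prevalence of each group by its double-failure rate and normalise the results to 100%.

Make sure every failed first run is accounted for, including bottles that grew nothing. The ranking depends on your preparation and database, so collect another year if the leading groups are too close to distinguish.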